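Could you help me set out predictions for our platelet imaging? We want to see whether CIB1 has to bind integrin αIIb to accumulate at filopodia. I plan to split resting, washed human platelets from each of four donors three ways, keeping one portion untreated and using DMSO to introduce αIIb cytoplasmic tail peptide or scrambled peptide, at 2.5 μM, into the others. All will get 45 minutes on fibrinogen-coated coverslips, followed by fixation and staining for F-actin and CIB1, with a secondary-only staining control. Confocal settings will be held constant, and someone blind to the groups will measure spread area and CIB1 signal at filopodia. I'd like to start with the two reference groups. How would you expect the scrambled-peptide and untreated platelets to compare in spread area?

Let's follow a platelet from the scrambled-peptide tube. It starts as a washed, resting disc and meets DMSO, which crosses its membrane quickly. Water shifts briefly, the membrane becomes somewhat more permeable, and some peptide may enter. That peptide is at only 2.5 μM and lacks the sequence CIB1 recognizes, so it should have little to do inside. The platelet then settles on fibrinogen, engages αIIbβ3, extends filopodia and fills the gaps with lamellipodia. Its untreated neighbour does the same without the solvent.

Could loading leave our platelet unable to spread? DMSO can dampen platelet activation, particularly around a percent and above, and harsh exposure can cause injury. To separate these groups, though, we would need lasting damage or an inhibitory concentration remaining throughout the assay. The effects of brief, modest exposure largely reverse on dilution or washing, and 45 minutes gives a slightly delayed platelet time to catch up. We should keep residual DMSO to a few tenths of a percent or less, identical in both peptide tubes.

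We might also wonder whether the extra handling activates our platelet before it lands. Gentle loading is a small addition to the washing it has already survived. If we give the untreated portion the same waits and transfers, any difference should be small beside the several-fold increase in area during spreading.

So we expect scrambled-peptide and untreated platelets to have about the same mean spread area within each donor. Both should be mostly well spread, at roughly 20 to 40 μm², with a minority still showing mainly filopodia. That agreement would show that loading is tolerated, making scrambled peptide the right reference for any effect of the αIIb tail peptide.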